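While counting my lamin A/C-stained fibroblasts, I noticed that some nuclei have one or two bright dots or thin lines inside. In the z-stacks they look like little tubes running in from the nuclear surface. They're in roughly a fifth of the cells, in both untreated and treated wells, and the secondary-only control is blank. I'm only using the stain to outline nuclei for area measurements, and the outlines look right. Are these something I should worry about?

No, these are almost certainly invaginations of the nuclear envelope, often called the nucleoplasmic reticulum. They are lined with lamins, so they appear as dots in cross section and lines when seen lengthwise. They are common in cultured fibroblasts, and finding them in a fifth of cells in both groups is unremarkable.

They won't affect your areas as long as the masks follow the outer rim and are solid inside. If you segment automatically, use a fill holes step and glance at a few affected nuclei to check that none is being split along a bright line. Keep those cells in the analysis and carry on counting.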